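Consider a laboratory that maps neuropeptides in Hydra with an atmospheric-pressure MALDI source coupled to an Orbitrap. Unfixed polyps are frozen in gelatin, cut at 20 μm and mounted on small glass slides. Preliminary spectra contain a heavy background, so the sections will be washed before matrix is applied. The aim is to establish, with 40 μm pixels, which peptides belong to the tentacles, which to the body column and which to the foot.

No mass analyzer can restore anatomy lost during preparation. As washed tissue dries, menisci in its pores exert a pressure of roughly 2γ/r, where γ is surface tension and r is pore radius. Delicate sections can therefore split under nitrogen, and slower evaporation in a desiccator leaves the same stress. Critical point drying eliminates the meniscus.

Wash for 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. Transfer the slide, still wet, into enough isopropanol to cover it in the dryer. This transfer is crucial, because any drying in air readmits the stress. Introduce bone-dry liquid CO₂ slowly for 90 s and normally for 30 s. Purge for 4 min, or longer if alcohol remains, then hold above 1200 psi and 31 °C for 4 min. Keep the chamber warm while bleeding slowly to 550 psi, vent, and apply matrix.

Support for this preparation is qualitative and limited to planarians. For Hydra, compare adjacent sections dried each way for cracks, peptide intensity and off-tissue signal. If ordinary drying leaves them intact, it is sufficient.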